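Can less sample give more signal? DNA extracts from sheep nasal swabs can inhibit PCR so strongly that tenfold dilution reveals infections missed in the neat extract. Something collected with the target, possibly abundant background DNA, holds the reaction back.

In an antibody test of vaccine potency, the preservative thimerosal follows the sample onto the plate and lowers the signal, possibly by damaging assay proteins. A preservative-free standard escapes this. In both cases, the target's companions alter its measurement.

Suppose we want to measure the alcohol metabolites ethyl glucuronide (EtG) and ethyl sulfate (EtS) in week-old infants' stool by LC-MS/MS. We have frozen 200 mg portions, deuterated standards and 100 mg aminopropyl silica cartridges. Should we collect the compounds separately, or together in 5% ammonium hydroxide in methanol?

Again a crude material feeds a sensitive detector, and whatever accompanies the target can obscure it. Stool is our swab, and the spectrometer our PCR. With meconium, the first stool, methanolic ammonia releases heavy interferences, so I suspect we would miss weak positives here.

Collect separately, using a sequence that no analogy could supply. With meconium, 5:95 ammonium hydroxide (25% stock)/acetonitrile elutes EtS while EtG and impurities stay bound. After that, 1% formic acid in methanol removes impurities. Rinse with methanol, dry, and elute EtG with 3% acid. Use 1 mL each time and evaporate the two fractions separately. Since later stool may behave differently, first assay every fraction from a spiked portion.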